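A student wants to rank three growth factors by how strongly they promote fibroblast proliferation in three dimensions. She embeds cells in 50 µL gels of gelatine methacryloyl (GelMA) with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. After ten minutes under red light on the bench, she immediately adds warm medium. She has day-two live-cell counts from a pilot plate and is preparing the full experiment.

**What could distort her ranking?**

Counts may reflect recovery from injury. Most DMA can remain free after gelation, and warmth greatly increases its toxicity, so even prompt warm washing is insufficient.

**How should she prepare the gels?**

She should cure at 4 °C, wash twice for ten minutes in 3 mL of medium at 4 °C, replace the medium, and only then warm them.

**What needs checking first?**

Evidence for cold protection is limited, so she should check next-day survival. Chilling stiffens some GelMA gels, so she should standardise its duration and measure stiffness.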